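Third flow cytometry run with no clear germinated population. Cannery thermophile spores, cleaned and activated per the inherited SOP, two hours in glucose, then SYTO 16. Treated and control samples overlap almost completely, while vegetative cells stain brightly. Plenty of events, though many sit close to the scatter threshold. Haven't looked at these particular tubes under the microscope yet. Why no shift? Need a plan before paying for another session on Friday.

Most likely they haven't germinated, since glucose alone or the inherited activation may not suit this isolate. Next likeliest is that you're recording debris and losing spores below the threshold, especially as germination reduces scatter. Poor staining comes third, as bright vegetative cells don't prove the conditions suit spores.

Look at the tubes under phase contrast today and score 200 spores each. Bright spores in both mean failed germination. Dark spores only in glucose point to detection, while dark spores in both mean germination or damage during preparation. Mostly debris means recleaning the stock.

If they're bright, compare buffer, glucose and rich broth at 55 to 60°C, using no heat activation, the SOP and 30 minutes at 100°C. Check at 30, 60, 120 and 240 minutes. Also see whether the SOP uses ethanol before heating. In Geobacillus and Parageobacillus, either alone activates spores, but ethanol then boiling can nearly abolish germination in glucose. Your isolate may differ, but if only the unheated portion responds, drop the heat step.

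If they're dark, try 0.5 to 1 µM SYTO 16 for 15 minutes in the dark and check by fluorescence microscopy.

For Friday, bring filtered buffer with dye, unstained spores, stained dormant spores, confirmed germinated spores and a 50:50 mix, at about 10^6 per ml. Use log scatter and set a side scatter threshold against the blank, since triggering on fluorescence would lose dormant spores. If you have no visibly germinated control by Thursday, postpone.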